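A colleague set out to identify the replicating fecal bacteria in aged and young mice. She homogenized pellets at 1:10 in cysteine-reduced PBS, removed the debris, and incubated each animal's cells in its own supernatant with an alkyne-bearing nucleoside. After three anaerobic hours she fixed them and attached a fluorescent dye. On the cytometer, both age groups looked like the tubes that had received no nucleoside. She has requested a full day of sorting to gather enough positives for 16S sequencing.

The request should be put on hold. Sorting time is the target count divided by the product of labeled fraction, event rate and recovery. With a background-corrected fraction near zero, a full day would mostly collect false positives. Nor do her plots show that the bacteria were dormant in either age group. Buffer-diluted supernatant is expected to give blank EdU results even from healthy mice, probably because cells cannot replicate in it.

She should collect new pellets and combine each supernatant with an equal volume of reduced BHI plus hemin, keeping 20 µM EdU, 37°C and three anaerobic hours. This usually brings labeling close to the broth-only level. Its performance in aged mice is uncertain, so she should include a pure-broth tube for each group as well as her clicked no-EdU controls. If broth alone works, the medium is still at fault.

Once she has a measured fraction, she can book the sort and compare positives with the whole incubated community. Any age difference will concern the capacity to replicate in supplemented medium.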